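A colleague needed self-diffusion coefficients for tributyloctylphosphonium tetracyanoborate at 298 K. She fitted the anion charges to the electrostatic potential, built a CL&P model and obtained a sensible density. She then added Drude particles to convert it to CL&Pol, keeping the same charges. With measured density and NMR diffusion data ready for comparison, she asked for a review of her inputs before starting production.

The anion charges should be replaced first. Potential-fitted CHELPG charges can behave well without polarization, yet make tetracyanoborate aggregate once Drudes are added, slowing both ions roughly four- to sevenfold. Her sensible density therefore does not validate them.

She should load the optimized anion's wavefunction into Multiwfn and compute atomic dipole moment corrected Hirshfeld (ADCH) charges. After averaging equivalent atoms, she should enforce q_B + 4q_C + 4q_N = −1 without charge scaling. These values go into the topology before polarization, so that each core and its Drude sum to the ADCH charge.

She must also scale Lennard-Jones well depths for cation–anion pairs only, confirming this in the generated coefficients. Scaling like-ion pairs too makes the density too low and diffusion some ten to twenty times too fast.

Support for this recipe is limited to phosphonium tetracyanoborates at room temperature. Before production, she should compare both density and diffusion with her measurements and check that close contacts in the anion–anion radial distribution function have not grown relative to CL&P.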